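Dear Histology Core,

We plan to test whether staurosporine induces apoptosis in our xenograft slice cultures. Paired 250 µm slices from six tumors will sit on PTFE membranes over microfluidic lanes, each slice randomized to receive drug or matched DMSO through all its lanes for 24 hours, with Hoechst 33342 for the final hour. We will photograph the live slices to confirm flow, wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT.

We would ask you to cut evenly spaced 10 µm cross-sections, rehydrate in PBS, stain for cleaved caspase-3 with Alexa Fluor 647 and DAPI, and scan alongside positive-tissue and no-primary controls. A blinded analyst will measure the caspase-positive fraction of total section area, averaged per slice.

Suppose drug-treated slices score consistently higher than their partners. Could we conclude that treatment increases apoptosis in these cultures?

The pairing of Hoechst and DAPI catches my eye first, because they share a channel and cannot be told apart in the sections. That would matter if Hoechst had to identify treated lanes after cutting. Here, though, each slice receives one treatment through all its lanes, flow is documented in the live photographs, and the score uses total section area. Nothing in the comparison depends on separating the dyes, and both groups get the same brief Hoechst exposure.

I then think about delivery. Staurosporine enters from the membrane side and may act unevenly through 250 µm of tissue, while oxygen gradients and cutting injury can cause death on their own. Evenly spaced cross-sections sample the full depth, however, and randomized partners from the same tumor share those background stresses and the DMSO exposure. Limited penetration would tend to shrink a real difference.

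Could the stain mislead? Necrotic tissue can fluoresce or bind antibodies nonspecifically, but far-red detection reduces autofluorescence, and the no-primary control should expose secondary antibody binding, including to mouse immunoglobulin. The positive tissue checks that staining works. By 24 hours, some dying cells may have detached or lost their cleaved caspase-3, which again would usually understate the effect. Shrinkage of treated slices could inflate the positive fraction somewhat, but apoptotic cells themselves shrink, so I doubt this would create a consistent increase from nothing.

The remaining question is scope. The stain does not necessarily distinguish human tumor cells from mouse stroma, and an area fraction is not a percentage of cells. Your claim concerns apoptosis in the cultures as a whole, so it requires neither distinction.

I would go ahead as planned. If treated slices consistently exceed their partners and the controls behave, I would be quite confident in concluding that staurosporine increases apoptosis in these cultures, as measured by caspase-3 cleavage at 24 hours. The remaining risks bear mostly on the size of the effect.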